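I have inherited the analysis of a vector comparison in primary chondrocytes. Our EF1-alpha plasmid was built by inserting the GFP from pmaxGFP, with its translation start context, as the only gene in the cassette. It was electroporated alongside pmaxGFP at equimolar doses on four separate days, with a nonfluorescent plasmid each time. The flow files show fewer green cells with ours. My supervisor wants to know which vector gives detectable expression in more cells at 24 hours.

Percent positive depends on how much signal each cell makes, because dim cells are lost in autofluorescence. That causes trouble when two vectors carry different reporters. Even a relative as close as TurboGFP can score below the kit's GFP and make a sound backbone look poor.

Here, though, our reporter came straight from pmaxGFP, start context included, and both messages are monocistronic. There is no reporter difference to separate out. Moving our insert into the control backbone would simply recreate pmaxGFP, so I can compare the existing samples directly.

1. I will gate live single cells in the same way throughout, and set each day's GFP threshold on that day's nonfluorescent plasmid sample.
2. I will record percent positive and fluorescence intensity for both vectors, using the same intensity statistic for every file.
3. I will divide our vector's value by the pmaxGFP value within each day. Cell density, passaging and reagents can shift results about twofold, so the pairing matters.
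4. I will plot all four ratios for each readout and report their geometric mean and spread.
5. I will look at whether the positives blend into the negative peak. If they do, I will note that weaker expression from a vector can itself reduce the number of cells detected.

If our ratios are consistently below one, the ordinary reading stands: the kit vector gives detectable expression in more chondrocytes under these conditions. I will recommend it, and suggest testing the promoter and intron first if anyone wants to improve ours.

I will word the conclusion in terms of expression. Saying that less DNA reached the nucleus would take an uptake assay, such as plasmid qPCR on isolated nuclei, and my supervisor's question does not require that. The files already in hand are enough to finish the job.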